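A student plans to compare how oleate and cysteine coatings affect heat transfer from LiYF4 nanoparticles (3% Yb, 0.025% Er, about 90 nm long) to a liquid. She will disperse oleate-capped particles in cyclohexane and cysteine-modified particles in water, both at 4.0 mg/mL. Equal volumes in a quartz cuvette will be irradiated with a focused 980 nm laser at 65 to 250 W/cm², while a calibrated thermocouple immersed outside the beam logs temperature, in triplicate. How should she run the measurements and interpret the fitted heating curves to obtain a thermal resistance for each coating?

The thermocouple responds to bulk liquid temperature, which reflects all the light absorbed and the heat lost from the cuvette. The first question is therefore what absorbs. At 4.0 mg/mL, the dispersion contains about 0.7 mM ytterbium, or 4 × 10¹⁷ ions per cm³. A cross-section of roughly 10⁻²⁰ cm² gives an absorption coefficient near 0.004 per cm. Water absorbs at roughly 0.5 per cm at 980 nm, over a hundred times more, while cyclohexane absorbs far less than water. With no particles at all, the water would give essentially the same heating curve, and the two liquids would still differ strongly.

Blank subtraction might recover a small particle contribution, but there is a deeper difficulty. Heat leaves a particle this size within nanoseconds. Each absorbs roughly 10⁻¹³ W at the highest intensity, so a typical interfacial conductance puts it only about a microkelvin or less above the liquid. The coating would have to be many orders of magnitude more insulating to delay the heat measurably. All of that heat reaches the solvent with either ligand, and the fitted time constant, likely minutes, is the heat capacity of the filled cuvette multiplied by its thermal resistance to the room.

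These curves therefore cannot yield a thermal resistance for either coating. The aqueous sample will probably warm much more, because of water absorption, and the fitted resistances will describe the cuvette and its surroundings. She can demonstrate this by running each pure solvent at identical volume, power and probe position, recording heating, cooling and transmitted power. Using D₂O would reduce the background enough to help estimate particle heat generation, but would still not reveal the coating resistance. That requires an ultrafast pump-probe measurement, ideally in a common solvent, or time-domain thermoreflectance on ligand-coated flat model surfaces.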